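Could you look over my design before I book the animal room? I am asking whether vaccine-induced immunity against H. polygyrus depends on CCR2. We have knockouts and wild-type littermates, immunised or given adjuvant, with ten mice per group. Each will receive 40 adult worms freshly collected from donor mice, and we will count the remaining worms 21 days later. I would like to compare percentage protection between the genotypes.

Keep your four groups and test the genotype-by-immunisation interaction as usual. CCR2 deficiency becomes a threat to this design after larval challenge, when unvaccinated knockouts can bleed fatally around the time worms break out of the intestinal wall. Your transferred adults live in the lumen and skip that stage, so routine monitoring is appropriate. Count blind, confirm that worms persisted in the adjuvant groups, and calculate 1 − (immunised mean / adjuvant mean) for each genotype, with confidence intervals. Your conclusion will apply to immunity against adult worms.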